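Density separation of soil is meant to reveal how much carbon is bound to minerals. The minerals sink through a heavy salt solution and are commonly rinsed before analysis. Rinsing also carries off carbon, more from some soils than others, so comparisons shift. In general, a preparative loss that varies among samples can pass for a real difference.

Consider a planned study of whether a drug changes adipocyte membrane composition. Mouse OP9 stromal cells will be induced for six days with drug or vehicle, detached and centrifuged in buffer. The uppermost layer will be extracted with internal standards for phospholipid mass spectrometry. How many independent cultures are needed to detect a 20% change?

A power calculation presumes that the retained material represents the target. If preparation removes a distinctive portion, replication only makes the wrong estimate more precise. The abandoned pellet here answers to the soil washings, and adipocytes to the carbon. The extract might contain little except debris and lipid from broken cells, so a drug that altered fragility could seem to alter membranes. Soil can be analysed unwashed, but omitting this separation would mix progenitors with adipocytes, so a better one is needed.

Whether cultured adipocytes rise must be observed, because the variation between cultures has no known explanation. C3H10T1/2 and human marrow stromal cultures can provide a floating layer to harvest and wash. OP9 at six days should instead be sought in the pellet, where cells above 35 µm lie among progenitors as small as 7 µm.

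First check upper fractions and pellets against unspun aliquots for both treatments. Where adipocytes pellet, isolate them gently by size, using a micropillar array calibrated to a cutoff near 19 µm, and confirm maturity from diameter and droplet morphology. Calculate replication from the variance among those preparations.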